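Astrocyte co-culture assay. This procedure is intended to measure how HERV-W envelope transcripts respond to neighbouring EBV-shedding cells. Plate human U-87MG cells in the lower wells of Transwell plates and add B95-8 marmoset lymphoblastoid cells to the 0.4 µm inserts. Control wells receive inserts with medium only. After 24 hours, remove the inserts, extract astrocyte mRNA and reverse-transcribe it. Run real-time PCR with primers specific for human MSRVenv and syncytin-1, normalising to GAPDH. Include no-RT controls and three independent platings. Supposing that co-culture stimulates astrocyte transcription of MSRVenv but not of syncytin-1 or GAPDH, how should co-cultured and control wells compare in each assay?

The insert is the first thing to consider, because it admits more than cytokines. Its 0.4 µm pores pass virions and small vesicles, so some marmoset RNA could reach your astrocytes. To distort the result, that RNA would have to rival the monolayer's own messages and amplify with your primers. Intact B95-8 cells stay above the membrane, and your envelope primers are human-specific, so any contribution should be negligible, including to abundant GAPDH.

The added cells also consume glucose and acidify the shared medium, which could shift GAPDH. That would take substantial exhaustion, which is unlikely in 24 hours at ordinary densities, and your supposition holds GAPDH transcription steady. The medium-only inserts match any effects of the plastic and membrane.

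Extraction can carry over genomic DNA, whose many HERV-W copies would dampen the apparent rise. After mRNA isolation this should be minor, and no-RT signals at least five cycles later would put it at roughly 3% or less.

You should therefore see higher normalised MSRVenv in co-cultured wells, with an earlier Ct, while syncytin-1 stays near a ratio of one and GAPDH is unchanged for equal input. That shows a response to B95-8 co-culture, without identifying EBV itself as the stimulus.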